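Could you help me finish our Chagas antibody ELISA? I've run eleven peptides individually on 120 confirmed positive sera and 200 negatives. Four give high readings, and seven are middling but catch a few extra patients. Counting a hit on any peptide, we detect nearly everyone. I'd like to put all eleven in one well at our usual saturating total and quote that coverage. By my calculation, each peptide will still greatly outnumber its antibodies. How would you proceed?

Quoting that coverage would probably overstate your sensitivity. Shared wells usually read below a serum's best peptide despite antigen excess, probably because two-armed binding becomes harder. Your extra patients are the likeliest to disappear. Budget for losing a few points with strong peptides, and possibly twenty or more with middling ones.

Start with your four strong peptides, each at a quarter of the total, ideally spanning several proteins. Test that blend and the individual peptides on the same sera with identical detection reagents, including faint and single-peptide reactors. Subtract each serum's no-peptide blank, and give the blend its own cutoff from your negatives.

Next, calculate retention as blended signal over best individual signal, looking at faint reactors separately. Anyone whose best signal is under the blend's cutoff divided by typical retention may be missed.

Add a middling peptide only when it wins more patients than it costs at equal specificity. Small blends behave differently from lab to lab, so confirm yours on new sera against both separate wells and your best peptide. Quote that result.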